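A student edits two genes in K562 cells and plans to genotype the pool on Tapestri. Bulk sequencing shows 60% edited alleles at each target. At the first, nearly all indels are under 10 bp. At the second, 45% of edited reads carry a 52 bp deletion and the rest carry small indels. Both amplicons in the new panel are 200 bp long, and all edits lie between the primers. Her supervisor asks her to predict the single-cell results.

Question 1. Should she predict 60% for both genes?

No. That is reasonable for the first, but droplet sequencing can undercount deletions above about 40 bp in short amplicons despite intact primer sites. The second gene's deletion leaves 148 bp, under the rough warning level of 170 bp. Such products may be recovered too weakly to pass typical filters of ten reads and a 20% allele fraction.

Question 2. What figure should she plan on for the second gene?

She should use its small-indel frequency. With edited fraction E = 0.60 and long-deletion share L = 0.45, E × (1 − L) is 33%. If lost alleles are excluded instead of scored as unedited, the figure is 0.33 / (1 − 0.27), or 45%. She should size the experiment on 33%, remembering that this describes detection only.

Question 3. How can she tell whether the discount is needed?

The rule is not well established, so she should pilot both assays on the same pool. If the 52 bp allele appears at its bulk frequency, she can return to 60%.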